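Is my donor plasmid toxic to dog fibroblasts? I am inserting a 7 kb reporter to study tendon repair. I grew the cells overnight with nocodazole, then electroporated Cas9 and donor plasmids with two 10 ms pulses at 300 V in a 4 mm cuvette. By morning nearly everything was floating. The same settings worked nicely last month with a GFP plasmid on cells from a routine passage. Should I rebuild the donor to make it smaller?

Blaming the donor would overlook your other change and could waste weeks of cloning. Last month's cells had not been arrested. Overnight nocodazole can turn a well-tolerated pulse into one that wipes out most fibroblasts.

Keep the construct, ethanol-washed and at about 2 µg/µl. Limit treatment to 15 hours at 0.7 µg/ml, then split the cells among 225 V, 250 V, 300 V and no pulse, seeding equally. Next day, express each live count as a fraction of the unpulsed count. Go with the condition leaving the most transfected survivors, probably near 250 V.

Better still, try dropping the overnight incubation, which barely helps insertion. Put nocodazole at 70 µg/ml directly in the cuvette with untreated cells, use 300 V, plate drug-free and change the medium at 15–18 hours. This can give about four times the apparent knock-in.

That figure reflects a single mouse reporter line, and reports are mixed, so test your dog cells against matched DMSO. At ten days or so, verify both junctions by PCR and sequencing.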